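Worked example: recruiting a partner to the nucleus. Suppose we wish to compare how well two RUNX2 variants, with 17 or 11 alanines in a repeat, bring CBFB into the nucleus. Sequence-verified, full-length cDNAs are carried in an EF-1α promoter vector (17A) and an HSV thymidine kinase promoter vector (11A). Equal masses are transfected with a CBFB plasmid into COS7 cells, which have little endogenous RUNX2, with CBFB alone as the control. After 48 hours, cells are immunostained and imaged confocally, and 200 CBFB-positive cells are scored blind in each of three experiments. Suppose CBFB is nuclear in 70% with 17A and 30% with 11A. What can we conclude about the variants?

The two variants are driven by different promoters. EF-1α is very strong, whereas the HSV thymidine kinase promoter is weak, so equal masses of plasmid will not give equal amounts of RUNX2. As a rough estimate, the 17A construct could produce ten times as much protein or more.

That would matter little if both constructs supplied more than enough RUNX2 to move all the CBFB, but this is unlikely here. CBFB on its own is largely cytoplasmic and accumulates in the nucleus by binding RUNX protein one to one. It is being overexpressed, and the cells have little RUNX2 of their own, so the amount of transfected RUNX2 limits how much can be recruited. A cell with too little RUNX2 will retain cytoplasmic CBFB even if every RUNX2 molecule works perfectly. Because cells are selected for CBFB staining, those with barely any RUNX2 are scored too.

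The expected bias favours 17A, matching the result, and is easily large enough to produce 70% against 30%. Blind scoring and three repeats make the difference credible, but every repeat contains the same imbalance. The CBFB-only control can establish that each construct recruits above background, but it cannot rank the proteins.

We therefore cannot conclude that shortening the alanine repeat impairs recruitment. To find out, clone both cDNAs into the same vector, confirm similar protein levels by western blot, and co-stain for RUNX2 using an epitope outside the repeat. Then compare the nuclear-to-cytoplasmic CBFB ratio in cells with similar amounts of both proteins. If 11A still recruits less at matched expression, the variants differ in function. If the gap closes, the original result reflected dose.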